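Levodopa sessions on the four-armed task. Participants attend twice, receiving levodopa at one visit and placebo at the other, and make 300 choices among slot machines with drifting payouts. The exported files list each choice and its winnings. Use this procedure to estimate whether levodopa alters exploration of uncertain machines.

1. Track every machine's choice history from zero each session: H ← H + α(chosen − H), where chosen is 1 or 0. A previous-choice bonus misses older repetition, which mimics uncertainty avoidance.
2. Count the distinct alternatives played since each machine's last use (U). This can match or beat Kalman uncertainty, but evidence is limited, so cross-validate both.
3. Fit P ∝ exp[β(μ + φU + ρH)], using Kalman means μ to account for reward.
4. Estimate hierarchical drug shifts on β, φ, ρ and logit α, because weakened repetition can hide reduced exploration. Report the φ shift.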